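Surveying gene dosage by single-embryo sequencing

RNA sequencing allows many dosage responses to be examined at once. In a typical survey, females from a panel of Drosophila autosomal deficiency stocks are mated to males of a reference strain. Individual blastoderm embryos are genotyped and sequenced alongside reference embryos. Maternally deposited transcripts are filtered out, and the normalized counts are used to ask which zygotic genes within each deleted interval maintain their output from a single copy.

Filtering out maternal transcripts does not remove the mother's influence. Her multigene deficiency can alter the egg and boost zygotic transcription, so that incomplete compensation appears complete. Each stock must therefore be crossed in both directions. Estimate compensation from embryos with deficiency fathers and reference mothers, using 2R − 1, where R is their mean expression divided by that of reference embryos. The reciprocal cross measures the parental effect. How common this effect is remains uncertain, and its size and sign must be determined for each deficiency.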